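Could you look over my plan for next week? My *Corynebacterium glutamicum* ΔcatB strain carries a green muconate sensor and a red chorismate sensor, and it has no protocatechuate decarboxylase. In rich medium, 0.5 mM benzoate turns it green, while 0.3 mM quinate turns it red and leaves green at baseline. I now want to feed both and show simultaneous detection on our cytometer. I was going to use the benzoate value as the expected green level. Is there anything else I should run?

Expect the mixture to be greener than benzoate alone. Quinate cannot become muconate in your strain, but even 0.1 mM can amplify the response to benzoate. Your quinate control could not reveal this, because it contained no benzoate response to amplify.

1. Titrate each precursor in the dual-sensor strain, since carrying both sensors can narrow their ranges. Pick doses below saturation and record growth. Keep benzoate under about 1 mM, above which signal and density can fall.

2. Run the decisive experiment, with no addition, benzoate (A), quinate (B) and both side by side. Split each of at least three independent precultures across these conditions, and read both channels at the same time point.

3. For each replicate, use mean green fluorescence per cell to calculate E = (F_AB − F_B)/(F_A − F_none). Independence gives 1. A value above 1 by more than the replicate scatter indicates enhancement. Do the same for red with the compounds' roles swapped.

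4. Lower quinate stepwise at fixed benzoate, going well below 0.1 mM. Do not assume that a small dose is harmless.

5. Repeat with only the muconate sensor. The enhancement should persist, as it does not need the second reporter.

6. Delete qsuB and repeat all four conditions. QsuB sends quinate carbon to protocatechuate, one branch of the β-ketoadipate pathway, while benzoate enters the catechol branch. Without it, expect green to be the same with or without quinate.

7. Recalibrate both sensors in the mutant. The benzoate response should change little, but expect a stronger red response to quinate, probably because more carbon stays in the shikimate pathway.

8. Measure muconate by HPLC or LC-MS before claiming that greener cells make more.

This interaction is known only from fluorescence with this pair and host in rich medium. It could reflect regulation or a metabolic benefit, so report your own E and leave the mechanism open.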